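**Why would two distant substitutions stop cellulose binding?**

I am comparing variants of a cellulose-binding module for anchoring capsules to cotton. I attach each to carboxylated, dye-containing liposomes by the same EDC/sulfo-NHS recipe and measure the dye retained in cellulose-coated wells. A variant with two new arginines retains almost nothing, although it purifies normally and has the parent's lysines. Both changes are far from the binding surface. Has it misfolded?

**Best answer:** It may be perfectly functional. One recipe with one set of lysines can still produce very different conjugates. Your arginines might alter the reactivity of neighboring amines or the approach to the anionic surface, leaving little protein attached or its binding surface covered. Support for that explanation is limited, so check it in your system.

Measure bound protein, compare size and zeta potential before and after coupling, and try capturing the liposomes with a polyclonal antibody against the module. Poor capture suggests low loading. Good capture cannot separate bad orientation from a real defect.

The deciding experiment is to tether everything through one position. Reclone the parent and variants with the same terminal Avi-tag, clear of the cellulose-binding surface. After BirA biotinylation, remove free biotin thoroughly and confirm labeling by neutravidin shift on SDS-PAGE. Preincubate with aliquots of a single neutravidin-liposome stock, initially at 1–4 nM protein per 1 µM lipid. Excess protein can depress the signal, so match molar loadings at or below the maximum. Include blocked wells without cellulose for each variant.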